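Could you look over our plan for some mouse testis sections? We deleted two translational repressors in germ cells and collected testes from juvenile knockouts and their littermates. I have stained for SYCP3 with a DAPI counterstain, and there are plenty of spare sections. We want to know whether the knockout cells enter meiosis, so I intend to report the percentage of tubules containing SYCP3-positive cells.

Add independent readouts before calling any tubule negative. Removing RNA regulators can erase a marker's signal while entry proceeds. In C. elegans gld-1 gls-1 mutants, the axis protein HIM-3 is undetectable, yet phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei reveal entry. That evidence comes from one allele combination, so test whether your mice behave similarly.

Stain adjacent sections for DMC1 foci and examine prophase chromatin, with littermates alongside. If both indicate meiosis, score entry even without SYCP3. Report the positive fraction and markers used, without claiming normal axes or completed meiosis.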